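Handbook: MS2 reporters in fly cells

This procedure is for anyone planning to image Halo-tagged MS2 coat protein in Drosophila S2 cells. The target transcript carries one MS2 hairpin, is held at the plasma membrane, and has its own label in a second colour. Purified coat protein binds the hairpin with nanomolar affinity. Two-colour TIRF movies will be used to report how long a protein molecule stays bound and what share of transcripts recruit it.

1. Let a fast pilot movie set your frame interval. Label sparsely, try 100 ms exposures, and speed up unless typical visits span several frames. Affinity is a poor guide: tandem PP7 coat protein, also a nanomolar binder, stays only about 3.6 s on one loop of anchored mRNA in U-2 OS cells. Slow frames miss most such visits. MS2 protein in fly cells needs its own measurement.

2. Divide traces into on and off states and analyse the on-times, because off-times depend on protein concentration.

3. Confirm that the RNA stays visible, vary laser power about eightfold, and test a hairpin with roughly tenfold weaker affinity. These checks distinguish departure from bleaching or losing the transcript.

4. Score recruitment in separate, more heavily labelled movies, counting transcripts with at least one qualifying colocalisation. Check that your duration threshold leaves a no-hairpin control near zero. Keep that threshold out of the dwell analysis, where it would discard short visits.

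5. If dwell falls as power rises, reduce the light and report a lower bound. If it holds steady and the weaker hairpin shortens it, report an approximate residence time.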